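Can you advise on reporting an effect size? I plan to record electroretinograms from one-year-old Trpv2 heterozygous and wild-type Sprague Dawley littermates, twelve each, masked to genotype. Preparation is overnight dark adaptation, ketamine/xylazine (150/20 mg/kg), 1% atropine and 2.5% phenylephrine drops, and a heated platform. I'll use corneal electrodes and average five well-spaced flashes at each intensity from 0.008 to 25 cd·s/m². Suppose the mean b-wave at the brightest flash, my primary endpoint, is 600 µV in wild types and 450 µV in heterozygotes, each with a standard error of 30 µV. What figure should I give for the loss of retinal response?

The ratio of the means is 450/600, or 0.75. Reading this as a retinal difference assumes that light delivery, electrical pickup and physiological state are comparable between genotypes. Littermates tested under one masked protocol share age, albino background and equipment, so errors common to both should largely cancel.

Light reaching the retina could still differ if heterozygotes had smaller dilated pupils or cloudier lenses. However, the dark-adapted b-wave at 25 cd·s/m² lies on a shallow part of its intensity-response curve, so a 25% fall would require a severalfold loss of light or more. With both mydriatics applied, that is unlikely without an obvious ocular abnormality. The same shallow dependence limits the effect of transient lens clouding under anaesthesia.

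Anaesthesia might also fail to cancel, since ketamine/xylazine affects circulation, temperature and blood glucose, and TRPV2 contributes to vascular regulation. To explain the result, it would have to depress the b-wave by an extra quarter in heterozygotes alone. Dosing by weight and warming control the main sources of variation, and nothing given suggests such a large genotype-specific effect. Electrode contact should add scatter without favouring either group.

The difference is 150 µV, with a standard error of √(30² + 30²), or about 42 µV. With 22 degrees of freedom, its 95% confidence interval is approximately 62–238 µV. The percentage loss has a standard error of about 6 points when uncertainty in both means is included.

The figure to report is a 25% reduction in dark-adapted b-wave amplitude at 25 cd·s/m² relative to wild-type littermates, with a 95% confidence interval of roughly 12–38%, alongside the absolute difference of 150 µV and twelve animals per group. It describes this particular response and should not be presented as a percentage loss of retinal cells or vision.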